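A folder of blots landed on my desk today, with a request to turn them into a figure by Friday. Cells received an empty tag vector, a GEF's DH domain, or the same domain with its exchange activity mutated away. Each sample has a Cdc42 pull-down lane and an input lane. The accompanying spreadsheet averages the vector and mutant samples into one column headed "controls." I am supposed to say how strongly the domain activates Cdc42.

A Cdc42-GTP band reflects every GEF working in the cell, including any that the transfected protein has set free. Non-muscle myosin II, when active, inhibits Dbl-family GEFs by binding their DH domains. The mutant may still compete for that binding and so raise the signal. Averaging it into the controls would then inflate my denominator and understate activation.

My first job is to split that column. For each blot, I will calculate pull-down over input, set the vector to 1, and plot the two fragments separately. I also need evidence of equal expression and matching feeding and lysis times. If both bars are similarly elevated, I cannot credit the fragment's catalysis.

This effect has not appeared consistently across laboratories, so I will let the mutant-to-vector comparison tell me whether we have it. Before naming displacement as the cause, I will request an endogenous GEF immunoprecipitation, using an epitope outside DH, probed for myosin IIB. Less myosin per GEF would be supportive, although Cdc42 activation can itself produce that loss.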